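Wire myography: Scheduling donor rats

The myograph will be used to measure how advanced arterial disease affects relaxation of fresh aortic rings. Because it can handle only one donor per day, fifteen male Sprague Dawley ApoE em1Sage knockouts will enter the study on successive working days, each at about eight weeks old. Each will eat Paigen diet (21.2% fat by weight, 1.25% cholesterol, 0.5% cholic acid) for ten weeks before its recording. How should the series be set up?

A hastily drawn calendar would count fifteen recordings where there might be none. This feed kills young males of this line within about two weeks, so early donors could be dying while others are still entering.

1. Consult our records for the same line, sex, age, diet and duration, because survival is inconsistent between labs. Good survival permits a monitored start, while diet-related deaths require another feed.

2. If no records match, feed three or four knockouts for at least four weeks beside matched normal-diet rats. Hold back other donors, since daily staggering exposes too many before the answer arrives.

3. Assess breathing and activity twice daily under approved humane endpoints. This catches distress, though some deaths give no warning.

4. On any death or distress, withdraw the feed, euthanize rats at endpoints and necropsy casualties before tissues deteriorate. Try a Western diet without cholic acid next, repeating the check because its safety is unproven.

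5. Once a diet passes, book the myograph, add normal-diet knockout donors and continue monitoring for later losses.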